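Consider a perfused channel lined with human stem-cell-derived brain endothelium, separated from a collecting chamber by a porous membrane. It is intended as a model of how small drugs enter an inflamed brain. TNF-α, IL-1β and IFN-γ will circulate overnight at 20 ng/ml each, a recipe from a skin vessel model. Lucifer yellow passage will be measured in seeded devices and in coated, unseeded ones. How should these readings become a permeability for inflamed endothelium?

A quick calculation could credit inflamed cells with transport that really occurs where cells are missing.

Dye crosses the cell layer and membrane in turn, so their resistances add. With Ps for the system, Pm for the coated blank and Pe for the endothelium, 1/Ps = 1/Pe + 1/Pm. Hence 1/Pe = 1/Ps − 1/Pm.

As cells disappear, Ps approaches Pm and the calculated Pe soars. The formula cannot identify the cause, so coverage must be established separately.

Coverage depends on dose. On static, serum-free nanomembrane chips, brain endothelium from one iPSC line shows activation and some leak at 10 pg/ml each, mostly disrupted barriers at 25, and cell loss at 50 to 100. Whether this holds under flow is unsettled.

It follows that you should perfuse 0, 1, 10, 25, 50 and 100 pg/ml, plus the planned dose, under your own conditions. Inspect by phase contrast, report ruined devices, and only then compare Pe and ICAM-1 with concurrent controls. Model drug entry at a dose that activates the layer while leaving its cells in place.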